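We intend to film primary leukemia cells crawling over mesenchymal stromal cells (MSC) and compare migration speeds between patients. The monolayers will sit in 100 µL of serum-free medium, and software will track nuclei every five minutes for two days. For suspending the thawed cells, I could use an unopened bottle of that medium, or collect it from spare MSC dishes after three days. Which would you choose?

You are measuring movement across a surface that is itself alive, just after introducing other cells to it. Whenever such a surface gives way, objects on it move without travelling under their own power, and those swept together can no longer be told apart.

MSC can detach within a day of receiving primary leukemia cells in fresh medium, although the reason has not been established. Your software could score retraction as migration and lose tracks inside clumps. An apparent difference between patients might then just record whose monolayer failed.

I would collect from the dishes, because conditioned medium makes that failure less common. Rinse the spare MSC with PBS at about 70% confluence before starting their three days in serum-free medium. On thawing day, spin out any loose MSC and suspend the leukemia cells directly in the undiluted supernatant. Gently add 50 µL to the 100 µL already present, so that one third is conditioned.

Drug responses appear unchanged by this treatment, but that doesn't establish that motility is, so compare speeds in both media on intact layers. Then use the same conditioned preparation method for every patient, and repeat any film showing strong detachment.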